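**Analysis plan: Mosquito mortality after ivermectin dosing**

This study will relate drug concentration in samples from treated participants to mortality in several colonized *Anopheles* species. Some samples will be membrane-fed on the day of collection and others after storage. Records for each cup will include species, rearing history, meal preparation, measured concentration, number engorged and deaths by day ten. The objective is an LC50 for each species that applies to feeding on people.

**Eligible meals.** The primary analysis will use fresh whole blood. Plasma-only feeds will be excluded regardless of control survival. At a given concentration, plasma reduces killing in *An. dirus* but increases it in *An. minimus*, so pooling meals or fitting a common adjustment would mislead.

**Stored samples.** Frozen plasma will receive fresh, compatible erythrocytes to a hematocrit of 0.45, with exposure calculated as plasma concentration × 0.55. Because equivalence is unestablished, these feeds will qualify only where they agree with fresh blood at matched, partly lethal concentrations within that species.

**Eligible cohorts.** Adults must receive 5% multivitamin syrup with 5% sucrose for their initial 48 hours, and 10% sucrose subsequently. Early withdrawal appears to preserve a survival benefit while avoiding most of the upward LC50 bias that extended supplementation produces in *An. dirus*.

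**Model.** Separately by species, we will fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C denotes meal concentration, b estimated baseline mortality and h slope.

**Diet check.** As supporting evidence is narrow, both b and LC50 will be compared with sucrose-only groups from the same cohorts.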